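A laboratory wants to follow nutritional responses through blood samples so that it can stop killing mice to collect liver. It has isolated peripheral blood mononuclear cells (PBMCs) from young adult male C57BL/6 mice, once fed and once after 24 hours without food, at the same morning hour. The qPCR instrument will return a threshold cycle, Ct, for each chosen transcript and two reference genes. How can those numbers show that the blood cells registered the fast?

Product approximately doubles each cycle, so starting abundance is proportional to 2^(−Ct). Taking ΔCt = target Ct − mean reference Ct cancels differences in input. Taking ΔΔCt = fasted ΔCt − fed ΔCt then makes 2^(−ΔΔCt) the ratio of fasted to fed expression.

That ratio confirms a response only if we know which way the gene should move. Fasting releases fatty acids, which suggests that PPARα targets should rise. Human PBMCs follow this prediction, but mouse PBMCs at 24 hours do not, for unknown reasons. Cpt1a and Slc25a20 lack a clear increase, and Plin2 falls.

Fasting also lowers insulin, which reduces SREBP-1 activity, and this consequence does appear in mouse PBMCs. We therefore measure Srebf1, Insig1 and Scd1, expecting positive ΔΔCt values and ratios below one across the animals.

Since the signal is a loss, baseline mice must really be fed, with expression well above the detection limit.

These directions rest on limited observations, and results elsewhere are mixed. Before abandoning liver sampling, test them in a pilot with fasting verified by weight, glucose, insulin and ketones.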